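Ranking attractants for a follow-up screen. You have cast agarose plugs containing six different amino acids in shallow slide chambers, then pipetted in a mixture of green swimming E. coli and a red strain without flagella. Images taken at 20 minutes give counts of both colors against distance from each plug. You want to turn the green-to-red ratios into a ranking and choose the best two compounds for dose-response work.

Replace the denominator before ranking. Loading probably leaves a stagnant, cell-free layer around the gel, which swimmers cross in seconds and non-swimmers may need hours to cross. Expect red counts near zero beside the plug, then a plateau. Dividing by them can make even an inactive compound the winner. Instead, image the green strain around buffer-only plugs at 20 minutes. Scale each profile to its distant plateau, divide test by buffer at each distance, and rank that enrichment. Confirm the leaders against a swimming mutant lacking the relevant receptor.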